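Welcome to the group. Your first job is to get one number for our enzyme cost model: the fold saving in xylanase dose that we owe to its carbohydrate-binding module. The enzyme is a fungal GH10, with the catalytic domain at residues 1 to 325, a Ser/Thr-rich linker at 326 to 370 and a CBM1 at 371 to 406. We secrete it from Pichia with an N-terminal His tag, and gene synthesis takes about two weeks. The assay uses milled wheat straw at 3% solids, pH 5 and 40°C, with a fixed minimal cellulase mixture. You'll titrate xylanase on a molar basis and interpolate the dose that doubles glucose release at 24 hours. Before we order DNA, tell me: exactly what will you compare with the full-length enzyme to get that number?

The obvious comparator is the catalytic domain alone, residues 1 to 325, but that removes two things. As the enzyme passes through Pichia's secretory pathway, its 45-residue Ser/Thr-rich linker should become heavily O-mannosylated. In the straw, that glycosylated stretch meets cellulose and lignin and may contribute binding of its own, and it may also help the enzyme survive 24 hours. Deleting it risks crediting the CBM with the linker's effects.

Yet what would we actually manufacture if we gave up the module? We would have no reason to keep 45 residues of tether attached to nothing, unless they helped. If they did harm, comparing against residues 1 to 370 would count the cost of a poor construct as a saving. For your model, the module and its tether are sensibly priced together.

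I couldn't predict harm from that argument alone. There's some experimental evidence, though not much, that the retained linker can raise the dose needed on straw severalfold, even when the protein performs well on soluble substrates. Other labs get mixed results, so we should measure it with ours.

I'd therefore compare full-length enzyme with the linker-free catalytic domain, and order 1 to 370 in the same batch, all with the N-terminal tag in Pichia. I'd use a homologous structure to end the short construct a few residues past its last helix, and verify that it stays stable for 24 hours at 40°C. Your number is its molar dose for doubling glucose release divided by the full-length dose. If 1 to 370 needs about the same dose as the bare domain, the choice made no difference. If it needs more, I'll report that excess separately as a linker penalty.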